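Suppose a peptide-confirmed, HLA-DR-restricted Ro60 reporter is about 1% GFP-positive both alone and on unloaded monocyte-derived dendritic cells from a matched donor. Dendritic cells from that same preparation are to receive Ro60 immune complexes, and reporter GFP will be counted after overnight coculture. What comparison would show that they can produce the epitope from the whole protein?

Start with what can turn a reporter green. Alone, it shows spontaneous activity, R. On unloaded presenters it gives U, which also reflects whatever those cells already display. On loaded presenters it gives L, which further reflects the added material. The effect of loading is therefore L − U.

Since the responding fraction has a ceiling, this difference is informative only while U leaves room to rise. A Ro60 reporter can fire strongly through HLA-DR on unloaded dendritic cells. In that case a small difference cannot count against the epitope, and one turns to monocytes or PBMCs in search of a quiet baseline.

Here U and R are both about 1%, so nearly the whole response range is available. Dendritic cells also present Ro60 from immune complexes more efficiently than either alternative, so switching would only cost sensitivity.

Stay with the dendritic cells and calculate L − U. Call the epitope processed if the rise is blocked by anti-HLA-DR and exceeds that with an unrelated complex or Ro60 plus healthy IgG.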